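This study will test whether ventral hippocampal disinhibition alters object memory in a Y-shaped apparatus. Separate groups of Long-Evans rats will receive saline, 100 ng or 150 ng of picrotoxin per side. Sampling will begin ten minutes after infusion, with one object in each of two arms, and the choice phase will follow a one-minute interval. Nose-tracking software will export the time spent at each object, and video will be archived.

**Tolerability will be assessed first.** Tracking output alone cannot separate forgetting from seizure-related behaviour. Both doses, although regarded as subconvulsive, can produce such behaviour in most rats and depress sampling without any aversive procedure. Evidence across laboratories is mixed and may not transfer to this strain, so we will pilot both and reduce them if signs appear.

An observer will follow each rat from infusion onward, recording wet dog shakes, facial twitching, wild running, clonic movements and postural loss. Signs will be reported for all infused animals. Without electrophysiology, nonconvulsive seizures will remain possible.

**Exposure will be assessed second.** We will compare sample exploration and locomotion across groups. Rats that convulse or explore for less than 5 seconds in either phase will be excluded from preference analyses.

**Preference will be assessed last.** We will compare (novel − familiar)/(novel + familiar) between groups and examine its relation to signs and sampling. Any deficit accompanied by either will be reported as confounded impairment of novelty preference.

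A counterbalanced muscimol experiment will test hippocampal dependence, since dorsal inactivation can disrupt recognition even across one minute.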